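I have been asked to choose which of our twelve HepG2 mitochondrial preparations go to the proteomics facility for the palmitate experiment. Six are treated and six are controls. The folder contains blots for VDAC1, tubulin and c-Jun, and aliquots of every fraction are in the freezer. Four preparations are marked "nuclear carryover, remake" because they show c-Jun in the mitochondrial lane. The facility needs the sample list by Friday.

Before I drop a third of the samples, I need to know whether those labels are justified. c-Jun can reside in HepG2 mitochondria, so a clean preparation could give that band. If palmitate changes the mitochondrial pool, excluding samples on this basis could even bias the proteomics. For now, the nuclear content of all twelve is unresolved.

What I need is histone H3, which reports chromatin itself, even if I have to borrow the antibody. I will run 20 µg each of the nuclear, cytosolic and mitochondrial fractions. Since H3 is only about 17 kDa, I will keep the dye front on the gel and transfer to a 0.2 µm membrane. The nuclear lane must be strong before I trust a blank elsewhere.

A preparation goes on the list if VDAC1 is enriched, tubulin is faint and a long exposure shows at most a trace of H3, whatever c-Jun does. Those with clear H3 get remade with gentler homogenization. I will also tell the facility that endoplasmic reticulum has not been checked.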